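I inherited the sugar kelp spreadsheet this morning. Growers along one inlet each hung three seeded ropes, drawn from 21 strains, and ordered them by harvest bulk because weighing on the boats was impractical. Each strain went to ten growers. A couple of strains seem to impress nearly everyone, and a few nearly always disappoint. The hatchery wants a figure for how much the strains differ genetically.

Above all, I need to judge replication against the likely spread. Such consistent verdicts could mean genetic standard deviation (SD) is twice residual SD or more. That may take over 100 growers per strain, compared with about 30 for smaller spreads. I have ten.

I would get strain means m from a Thurstonian fit with normal errors, residual variance one and a reference at zero. After inverting the observed information, I would find quasi-variances q minimizing Σ[log(qi + qj) − log Var(mi − mj)]² over pairs, then estimate random strain variance by REML, weighting by 1/q.

That weighting is my worry. Strains that hardly ever change places get enormous q and barely count, so the SD will probably be low. Removing them would shrink it too. I'll plot q against m to look for runaway ends, and list unbroken winners and losers.

Those replication figures come from crop simulations, so I'll simulate our rope allocation, including SDs well beyond my estimate, and tally bias and failed fits. If either is substantial, the hatchery gets a strain order and a request for more ropes.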